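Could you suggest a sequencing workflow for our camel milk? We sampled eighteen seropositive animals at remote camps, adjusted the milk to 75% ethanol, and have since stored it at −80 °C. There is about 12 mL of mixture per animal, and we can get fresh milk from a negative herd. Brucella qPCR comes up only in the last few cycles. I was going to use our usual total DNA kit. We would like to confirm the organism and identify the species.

A quick run on total DNA could make infected animals look negative. Expect over 95% of those reads to be camel, leaving few or none from your target. Start with selective host depletion. You might expect ethanol to expose bacterial DNA to the nuclease, but Brucella stored this way can remain detectable after depletion at a few tens of cells per mL.

1. Set up a pilot by splitting a few samples for extraction with and without depletion. Include negative milk, both unspiked and spiked before preservation, under your approved Brucella containment. Evidence for ethanol tolerance is confined to one species and one kit, and losses relative to fresh milk are unknown.
2. Thaw and mix each sample, then take 4 mL, equivalent to 1 mL of milk.
3. Centrifuge at 16,000 × g, carefully remove all supernatant, and take up the pellet in 200 µL of PBS.
4. Follow the HostZERO instructions. Only after host depletion is complete, bead beat in a precooled mill at 50 Hz for 3 minutes, then purify the DNA.
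5. Prepare TruSeq Nano libraries. Low yields are normal, so use a fixed 50 µL of any extract below 2 ng/µL.
6. Sequence blanks from each kit as well. Apparent gains in Pseudomonadaceae, Bradyrhizobiaceae, Rhizobiaceae, Burkholderiaceae or Corynebacteriaceae may come from reagents.
7. Run Kraken2 and confirm Brucella hits by BLAST. Continue with depletion if target reads per million rise and clearly exceed those in unspiked milk.
8. Set the depth using expected target reads = pilot reads per million × depth in millions. Aim for about 1,000 for the species, or 4,000 for the strain or a close relative.
9. Map those reads to candidate genomes and select the one with the fewest SNPs per covered base.

Save an undepleted portion for any wider survey, because depletion can reduce Staphylococcaceae, Moraxellaceae, rare families and resistance genes.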